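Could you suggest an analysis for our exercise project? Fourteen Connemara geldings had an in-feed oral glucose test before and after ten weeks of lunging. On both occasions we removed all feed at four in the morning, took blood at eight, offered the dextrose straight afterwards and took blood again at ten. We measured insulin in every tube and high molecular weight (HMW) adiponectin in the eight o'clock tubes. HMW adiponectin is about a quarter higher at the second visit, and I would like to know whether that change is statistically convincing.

Go ahead with an ordinary paired comparison of the two visits. A glucose meal can inflate HMW adiponectin when blood is taken after it, but your measurements both come from the eight o'clock draw, ahead of the dextrose and after four hours without feed. They are comparable resting values. Subtract each gelding's first result from his second, run a Wilcoxon signed-rank test, and report the median change with a confidence interval. Describe it as the change in resting HMW adiponectin over the training period.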